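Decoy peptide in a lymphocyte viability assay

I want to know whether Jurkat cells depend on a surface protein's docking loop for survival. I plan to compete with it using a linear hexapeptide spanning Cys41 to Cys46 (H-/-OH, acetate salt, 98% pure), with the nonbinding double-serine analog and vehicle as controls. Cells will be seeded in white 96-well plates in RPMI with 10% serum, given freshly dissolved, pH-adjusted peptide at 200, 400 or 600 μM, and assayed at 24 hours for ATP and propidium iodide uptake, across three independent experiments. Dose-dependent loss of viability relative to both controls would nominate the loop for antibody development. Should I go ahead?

Consider what this peptide becomes once it enters the medium. It has a cysteine at each end, so our doses supply 0.4 to 1.2 mM free thiol. In warm, oxygenated medium with trace metals, those thiols can form rings, dimers and mixed disulfides with cystine or albumin. Oxidation can generate hydrogen peroxide, to which Jurkat cells are sensitive, while disulfide exchange alters their cystine supply. The free amino-terminal cysteine can also bind metals. Serum peptidases may shorten the peptide, weakening a negative result, but the released cysteine remains reactive.

Now we put the double-serine analog through the same steps. It loses binding, but it also loses all that sulfur chemistry. We could therefore see dose-dependent death relative to both controls without the docking loop being involved. ATP and propidium iodide would agree because the cells really would be dying. Serum may remove some peroxide, but we cannot assume that 10% is enough, and fresh preparation does not prevent reactions during the following 24 hours.

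Other explanations are less persuasive. Adjusting the pH deals with acidity, acetate at these levels should be tolerated, and 98% purity makes a toxic contaminant a lesser concern. Interference with luciferase would not explain increased propidium iodide uptake.

I would go ahead with two additions. First, we include a nonbinding control at the same doses that keeps both terminal cysteines but rearranges or replaces the four internal residues. Second, we test the peptides with and without catalase in the medium. Killing that is specific to the native sequence and persists with catalase would support nominating the loop, whereas killing by the new control or rescue by catalase would point toward thiol chemistry. I cannot be sure that this toxicity will occur, but I am confident that the present controls leave us at risk of mistaking it for loop dependence.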